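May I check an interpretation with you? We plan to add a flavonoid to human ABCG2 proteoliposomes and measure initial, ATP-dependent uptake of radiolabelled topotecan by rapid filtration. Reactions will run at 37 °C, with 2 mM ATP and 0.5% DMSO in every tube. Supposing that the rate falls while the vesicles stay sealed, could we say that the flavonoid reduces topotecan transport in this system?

Solvent effects are the obvious worry, but your DMSO is matched throughout.

A lower rate from a pump can be ambiguous when the signal sums cycles with and without cargo, since replacing fast empty cycles with slower productive ones looks like inhibition. This is how topotecan can stimulate ABCG2's ATPase in liposomes yet depress it in nanodiscs, where estrone-3-sulfate still stimulates. It probably closes the transporter more slowly than the empty protein closes in discs.

That ambiguity requires empty cycles to contribute to the signal, and your filters count only topotecan that has been delivered. However fast the empty pump runs, it adds no counts. Less ATP-dependent uptake into sealed vesicles means less topotecan transported, so run the experiment as planned and state the conclusion in those words.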